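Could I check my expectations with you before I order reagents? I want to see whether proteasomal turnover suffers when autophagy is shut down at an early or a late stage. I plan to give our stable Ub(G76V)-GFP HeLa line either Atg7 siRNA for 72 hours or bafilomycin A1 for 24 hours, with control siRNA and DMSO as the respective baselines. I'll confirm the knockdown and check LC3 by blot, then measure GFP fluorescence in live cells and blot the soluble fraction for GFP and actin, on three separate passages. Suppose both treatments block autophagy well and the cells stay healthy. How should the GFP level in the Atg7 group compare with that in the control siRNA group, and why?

Ub(G76V)-GFP is made continuously and destroyed rapidly by the proteasome, so its fluorescence reflects synthesis against clearance. Without Atg7, p62 accumulates over days and can bind ubiquitinated proteins, delaying their delivery to proteasomes that are themselves catalytically normal.

Could GFP rise with that route entirely intact, simply because autophagy normally consumes the reporter? Basal autophagy removes roughly a percent of cytoplasm per hour, whereas this reporter's half-life is roughly an hour or less. Autophagy would have to account for half of its clearance to produce a doubling, which is unlikely for a soluble, efficiently targeted substrate even allowing for some selective capture. With proteasomal turnover unaffected, you would see almost no change. Increased synthesis could also raise the signal, but there is little reason to expect much in healthy cells against a control siRNA, and reporter mRNA would reveal it.

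I expect GFP to be higher in the Atg7 group, both by fluorescence and on the soluble blot. The rise should be moderate, well below that from direct proteasome inhibition, and most likely reflects accumulated p62 slowing substrate delivery. Your plan is sound. Add a p62 antibody, and if you want to test the mechanism, p62 co-knockdown should lessen the rise.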